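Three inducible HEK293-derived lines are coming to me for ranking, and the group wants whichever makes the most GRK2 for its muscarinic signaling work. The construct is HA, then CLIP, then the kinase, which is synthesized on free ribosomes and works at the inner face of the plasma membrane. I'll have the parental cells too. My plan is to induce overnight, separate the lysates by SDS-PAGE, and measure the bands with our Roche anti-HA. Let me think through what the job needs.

The step that decides the antibody is to trace where the tag goes in the cell. This one starts in the cytosol and stays there, because GRK2 reaches the membrane from the inside and never enters the secretory pathway. That means I can use anti-HA as planned.

I ask because of an M3 muscarinic receptor variant with a signal peptide and the same two tags facing outward. In denatured samples from HEK293-derived cells, the Roche antibody picks up a minor, fast-running form of that receptor and fails to show the mature, N-glycosylated majority. For an extracellular or luminal HA tag, I would therefore compare against an antibody to another part of the protein before quantifying. Whatever makes that mature receptor undetectable, my kinase never goes through that kind of maturation. Sharing the tags and the host cells doesn't change this.

Here is what I'll do.

1. I'll seed the three lines and the parental cells at the same density and induce them together, so that growth and timing are comparable.
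2. I'll make whole-cell lysates, which include both free and membrane-associated kinase, and measure their protein concentrations.
3. I'll denature equal amounts in reducing sample buffer and run all four on one gel. After transfer, I'll record a total-protein stain.
4. I'll probe with anti-HA and image within the linear range. The parental lane tells me which bands to ignore.
5. I'll subtract background from both measurements and calculate GRK2 band / total-protein signal for each lane.
6. I'll repeat with independent inductions, expressing the values relative to the same line on every blot before averaging.

That is all the ranking needs. I'll seed the cells on Monday and give the group the line with the highest average normalized HA signal.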